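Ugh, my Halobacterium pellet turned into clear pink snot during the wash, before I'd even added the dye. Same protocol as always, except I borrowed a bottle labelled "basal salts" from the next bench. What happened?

Your cells almost certainly lysed from too little salt. The snot is released genomic DNA, and the pink is their membrane pigment. Halobacterium needs around 4 M NaCl, and its envelope falls apart below roughly 1 to 2 M. "Basal salts" can mean almost anything, including a dilute bacterial medium.

1. Ask the owner for the recipe. Alternatively, weigh 1 ml: proper brine is about 1.16 to 1.2 g, while a dilute medium is near 1.0 g. If it is concentrated, suspect detergent residue, which also lyses these cells.

2. Write off that pellet for viability work, since adding salt won't reverse lysis. It can still provide genomic DNA.

3. Make your own wash with 250 g NaCl, 20 g magnesium sulfate heptahydrate, 2 g KCl and 3 g trisodium citrate per litre, at about pH 7, in well-rinsed glassware. If you need something today, sterile 25% NaCl will do for a brief wash.

4. Try it on a spare pellet first. It should resuspend to an evenly cloudy liquid, with intact rods under phase contrast.

5. Restart from the remaining culture, keeping the dye addition to about 1 to 2% of the volume so that you don't dilute the salt.

If any other samples went into that bottle's solution, repeat those too, because partial lysis is easy to miss.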